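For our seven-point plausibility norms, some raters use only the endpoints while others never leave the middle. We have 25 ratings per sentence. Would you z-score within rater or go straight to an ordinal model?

I'd go straight to a cumulative ordinal model. Z-scoring adjusts for each rater's mean and spread, but it still treats the steps as equal, and it can distort the norms if raters saw lists that differed in overall plausibility.

Random rater intercepts alone won't solve your problem, because they capture generosity rather than how much of the scale someone uses. Let discrimination vary by rater too. In brms, use bf(rating ~ 1 + (1 | sentence) + (1 | rater), disc ~ 0 + (1 | rater)) with family = cumulative("probit"). Start with four chains of 2,000 iterations, and take the sentence effects and their intervals as your norms. Twenty-five ratings per sentence is enough, ideally with each rater having judged 20 or more varied sentences.

Run a posterior predictive check grouped by rater to see whether the model reproduces both styles. If it misses the endpoint users badly, try rater-specific thresholds. Also correlate each person's ratings with everyone else's means, since someone who stays in the middle may be either cautious or inattentive.

If you only need to select or match stimuli, and the lists were comparable, mean z-scores are fine and will probably give much the same ranking. Either way, publish the raw means too, so others can compare norms.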